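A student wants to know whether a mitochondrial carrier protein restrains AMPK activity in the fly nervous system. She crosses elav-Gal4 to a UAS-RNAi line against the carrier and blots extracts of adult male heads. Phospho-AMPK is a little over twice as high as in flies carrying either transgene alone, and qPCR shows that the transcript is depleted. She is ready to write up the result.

She first needs flies in which the same driver expresses a hairpin with no fly target, such as one against GFP. Neuronal hairpin expression can itself raise head phospho-AMPK roughly two- to threefold. Neither parental control reveals this, nor does qPCR, and a second carrier hairpin could simply repeat it. Match vector, insertion site and background, rear the flies together, and blot them side by side. Divide the normalized knockdown signal by the GFP-hairpin signal and report the confidence interval. Evidence for the artifact is limited, so she should measure its size herself.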